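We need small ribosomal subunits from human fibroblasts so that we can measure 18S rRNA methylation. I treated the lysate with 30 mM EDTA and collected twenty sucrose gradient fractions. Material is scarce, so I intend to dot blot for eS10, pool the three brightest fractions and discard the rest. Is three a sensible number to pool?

A dot blot signal arises wherever the protein ends up, whether or not its subunit is there. After 30 mM EDTA, virtually all eS10 (RPS10) appears to detach and stay near the top, so your brightest fractions could lack the RNA you want.

Run a little RNA from every fraction on a gel, then pool those rich in intact 18S and poor in 28S. Judge large-subunit contamination by RNA too, since uL10 partly detaches. The eS10 evidence covers only one cell line, and comparing your dots with the gel will show whether fibroblasts agree.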